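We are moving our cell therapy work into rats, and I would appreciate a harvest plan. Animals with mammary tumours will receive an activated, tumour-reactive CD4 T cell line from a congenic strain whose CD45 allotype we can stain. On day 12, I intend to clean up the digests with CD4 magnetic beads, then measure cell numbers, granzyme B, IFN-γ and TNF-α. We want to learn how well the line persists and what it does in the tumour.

Leave out the CD4 beads, because they could send your best killers into the waste. In mice, activated tumour-specific donors can give rise to a substantial CD4-negative population within a week. It is richer in granzymes and more cytotoxic, but less likely to make both cytokines. Selecting or gating on CD4 then makes persistence and killing look worse, and polyfunctionality better, than they are.

Record the line's purity and CD4 staining before infusion. At harvest, stain the whole digest, add counting beads, and select live singlets bearing the donor allotype. A tumour-bearing rat given no cells supplies the background. Calculate your main results from this gate, then break them down by CD4 status. Use an unstimulated tube for subset sizes, since antigen restimulation can pull CD4 down.

The mouse evidence is narrow and may not carry over to rats. In your first animals, measure the negative fraction and confirm that those cells express the T cell receptor, lack other lineage markers and recognise their antigen. If they are rare, CD4 gating costs little.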